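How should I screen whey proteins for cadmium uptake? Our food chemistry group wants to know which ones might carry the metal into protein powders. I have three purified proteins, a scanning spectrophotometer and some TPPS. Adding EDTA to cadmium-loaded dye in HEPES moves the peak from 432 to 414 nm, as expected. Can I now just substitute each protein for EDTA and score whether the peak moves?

Include 0.1% SDS, or you may score real binders as negative. Proteins can grab the dye once it loses cadmium, probably by its sulfonate groups, and push its band toward 432 nm. It then looks as though the metal never left. Your EDTA test could not reveal this because it contained no protein. Extra protein will probably make matters worse, whereas SDS suppresses the interaction.

1. Combine 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. Once the 432 nm band has formed, add SDS to 0.1%. These are all final concentrations.
2. Separately, scan cadmium-free dye four ways: alone, with protein, with SDS, and with both. This shows how far each protein shifts the band. Starting from 0.1%, settle on the lowest SDS level that holds the peak at 414 nm at your highest protein load. Less detergent may not be enough.
3. Add about 0.05 mg/mL protein to the cadmium reagent and scan from 400 to 450 nm. A binder raises 414 nm and lowers 432 nm relative to reagent alone.
4. Run 0.1 mg/mL lysozyme as a nonbinder. Also add EDTA with each whey protein present. If that fails to produce the 414 nm peak, you cannot trust a negative.
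5. If you move on to whole whey, run size-exclusion chromatography without detergent and merge in the reagent after the column. Follow protein at 225 nm and released dye at 414 nm. Mixing dilutes the SDS and may alter pH, so verify dye recovery and complex stability at your flow ratio. Collect fractions in another run without reagent.

The recipe has a short track record, and proteins are only assumed to stay folded in it. Weak, slow or detergent-sensitive binders can escape detection, and spare cadmium can fill scarce sites without freeing dye. Treat the answers as qualitative, and check hits and important negatives by isothermal titration calorimetry without dye or SDS.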